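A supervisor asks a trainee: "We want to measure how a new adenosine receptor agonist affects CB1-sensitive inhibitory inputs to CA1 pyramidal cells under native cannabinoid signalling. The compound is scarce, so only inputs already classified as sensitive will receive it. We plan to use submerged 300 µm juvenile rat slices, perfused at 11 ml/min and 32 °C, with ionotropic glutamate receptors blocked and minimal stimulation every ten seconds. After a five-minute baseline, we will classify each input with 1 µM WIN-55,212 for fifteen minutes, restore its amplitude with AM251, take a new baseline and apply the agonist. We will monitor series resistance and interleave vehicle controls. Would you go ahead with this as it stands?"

Let's start with the recording. Submerged slices can run short of oxygen, but at 300 µm and 11 ml/min we have little reason to worry. Glutamate blockade isolates the inhibitory response, series resistance monitoring catches deteriorating access, and interleaved vehicle controls account for drift. Five minutes gives us only thirty baseline trials, which is noisy for minimal stimulation but should reveal strong suppression.

Now we follow the receptor through the experiment. WIN suppresses release by activating CB1, and reversal by AM251 confirms that CB1 was responsible. That sequence works well at the end of a recording, when nothing further is required of the synapse. We are putting it at the beginning, so we need it to leave the synapse as it found it.

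It won't. AM251 restores the amplitude by occupying CB1, and it is also an inverse agonist. Our new baseline would therefore lack both endocannabinoid signalling and any constitutive receptor activity, even if its amplitude matched the original exactly. Could we wash the drugs out? Both are very lipophilic and leave slices slowly, so even fast perfusion is unlikely to restore the native state within a whole-cell recording.

Could the blockade be irrelevant to adenosine? We can't assume so. Adenosine A1 and CB1 receptors both act through Gi/o, so cannabinoid tone could occlude or modify the response, and our agonist might also alter endocannabinoid production. The vehicle controls would have the same blocked receptors and could not expose either effect.

We still need to classify first to conserve compound, but we can do that reversibly. Depolarizing the pyramidal cell to about 0 mV for a few seconds releases endocannabinoids and suppresses sensitive inputs, which typically recover within a minute or so.

As written, we would be measuring the agonist under CB1 blockade, so we should not go ahead. We should classify by this depolarization-induced suppression, repeated to average out failures and with low calcium buffering in the pipette, then apply the agonist after recovery. WIN and AM251 can move to the end as confirmation.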